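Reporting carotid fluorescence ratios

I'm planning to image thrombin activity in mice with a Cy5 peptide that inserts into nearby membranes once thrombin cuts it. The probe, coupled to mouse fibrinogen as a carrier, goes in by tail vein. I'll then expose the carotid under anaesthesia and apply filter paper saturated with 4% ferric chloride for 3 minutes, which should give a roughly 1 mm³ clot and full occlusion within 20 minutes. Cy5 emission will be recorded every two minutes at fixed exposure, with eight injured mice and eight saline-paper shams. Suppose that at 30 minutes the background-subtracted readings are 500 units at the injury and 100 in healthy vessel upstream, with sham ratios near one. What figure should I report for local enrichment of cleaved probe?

Cy5 fluoresces whether or not the peptide has been cut. As described, the probe reports thrombin only through location: cleaved peptide lodges in membranes, while intact peptide is supposed to stay in circulation. A ratio therefore measures cleaved probe only if intact probe has no reason to gather at the injury.

Could intact probe simply be trapped as the vessel blocks? Stagnant blood alone would hold it at about its circulating concentration, which would hardly explain a fivefold difference. But your carrier is fibrinogen, which binds activated platelets and is converted into the fibrin of the clot. A growing thrombus collects it from passing blood and can concentrate it well above the plasma level, bringing the attached Cy5 along. Labelled fibrinogen is itself a standard way to image thrombi, so this could account for much or all of your signal. The shams cannot correct for it because they form no clot, and neither can the upstream segment.

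The readings give 500/100 = 5, which you can report as **a fivefold injury-to-upstream ratio of total Cy5 fluorescence at 30 minutes**. They give no figure for enrichment of cleaved probe.

To obtain one, add an injured group receiving a non-cleavable version of the peptide on the same fibrinogen carrier, matched for dose and degree of labelling, and check that clot size and occlusion time are comparable. If that version also gives a ratio near five, carrier deposition is enough to explain the result. Any reproducible excess with the cleavable probe estimates the cleavage-dependent retention. A thrombin inhibitor would not settle the matter, because it would reduce fibrin deposition along with probe cleavage. If you can change the design, use a carrier that does not bind clots, such as albumin, and keep the non-cleavable comparison.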